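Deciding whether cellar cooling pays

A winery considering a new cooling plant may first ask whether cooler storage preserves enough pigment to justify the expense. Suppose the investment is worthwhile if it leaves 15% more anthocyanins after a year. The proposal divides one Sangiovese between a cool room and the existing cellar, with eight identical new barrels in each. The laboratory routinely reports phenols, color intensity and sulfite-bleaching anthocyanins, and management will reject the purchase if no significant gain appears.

This design could easily reject a worthwhile investment. The assay subtracts scaled sulfite-resistant color from total pigment color, and as pigment polymerizes, modest shifts in either reading become large relative to the remainder. Even within one cooperage, the between-barrel coefficient of variation (CV) can be 30–50%, an order of magnitude above that of phenols or color intensity.

Detecting a percentage difference d with 80% power at 5% significance requires n = 2 × (2.8 × CV/d)² barrels per treatment. An assumed CV of 10% makes eight look adequate, but 37% demands about 96. Additional assay replicates scarcely reduce that number.

The first expenditure should therefore be an assay pilot. Sample individual barrels of comparable year-old wine, analyze each by sulfite bleaching and by HPLC or the pH-differential method, and enter each CV in the formula. The alternatives can achieve 3–10% in other wines, although that advantage is unexplained and thinly documented. Only if the count remains unaffordable should the winery accept less precision or, where it suits the commercial aim, judge cooling by color intensity.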